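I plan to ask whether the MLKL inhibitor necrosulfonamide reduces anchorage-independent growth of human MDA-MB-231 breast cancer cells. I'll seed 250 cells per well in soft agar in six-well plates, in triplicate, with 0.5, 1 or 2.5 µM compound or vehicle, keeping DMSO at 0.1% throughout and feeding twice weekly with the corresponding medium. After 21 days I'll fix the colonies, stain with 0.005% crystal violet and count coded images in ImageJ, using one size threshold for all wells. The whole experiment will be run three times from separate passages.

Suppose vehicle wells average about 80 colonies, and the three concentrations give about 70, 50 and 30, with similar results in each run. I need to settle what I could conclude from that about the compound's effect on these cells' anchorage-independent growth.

I could conclude that necrosulfonamide reduces anchorage-independent colony formation by MDA-MB-231 cells in a concentration-dependent way. Counts would be about 12%, 38% and 62% below vehicle, putting half-maximal inhibition at roughly 1.5 to 2 µM. The drop at 0.5 µM is the least secure, since ten colonies is close to ordinary counting variation between wells.

The comparison is sound. DMSO and feeding are matched, images are coded and share one threshold, and vehicle wells form colonies at a healthy 32% efficiency. A graded response repeated across three passages is hard to attribute to seeding error.

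Could the compound simply be killing cells or slowing all proliferation? That is plausible over 21 days with a cysteine-reactive compound, and slower growth alone could leave colonies below the size threshold. However, either effect would explain how growth in agar was reduced, and the reduction would still be real. The distinction would matter if I claimed that the compound acts selectively on unattached cells, which would need a matched adherent colony assay, or that it acts through MLKL, which would need genetic evidence. My question requires neither claim.

I'll analyse the three run means as the independent replicates, with run as a blocking factor, and report that continuous necrosulfonamide treatment reduced soft-agar colony formation dose-dependently, by about 60% at 2.5 µM.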